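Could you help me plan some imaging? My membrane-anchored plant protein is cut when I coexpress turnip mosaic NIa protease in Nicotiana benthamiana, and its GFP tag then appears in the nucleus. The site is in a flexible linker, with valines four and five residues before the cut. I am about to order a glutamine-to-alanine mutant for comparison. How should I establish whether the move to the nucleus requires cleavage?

Settle the construct first, because those two valines mean your mutant may still release GFP. You could then mistake nuclear signal for movement without cleavage.

Number the residues outward from the cut, with the glutamine as P1. Now move the cut one residue upstream. Your P5 valine becomes P4, and the introduced alanine becomes P1′, the first residue after the cut. That pairing suits the protease, which sometimes accepts a P1 other than glutamine.

Order a second mutant with alanine at both P2 and P1. Inspect each design from P8 to P3′ at shifts of up to two residues either way, looking for P4 valine with alanine, glycine, serine or threonine at P1′.

Add a tag at the end opposite GFP, then blot wild type and both mutants with active and inactive protease. This matters because the shifted cut is unmapped and the remedy has support from only one substrate. Choose a mutant that gives no fragments with either tag, and compare its nuclear signal with that of wild type.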